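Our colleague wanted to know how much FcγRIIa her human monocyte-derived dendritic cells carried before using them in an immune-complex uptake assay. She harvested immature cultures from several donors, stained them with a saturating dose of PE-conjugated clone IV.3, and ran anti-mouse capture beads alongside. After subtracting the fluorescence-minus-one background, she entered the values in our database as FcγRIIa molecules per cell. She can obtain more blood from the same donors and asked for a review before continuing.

The staining needs repeating, because these dendritic cells also express FcγRIIb. IV.3 prefers FcγRIIa, but at saturation it binds FcγRIIb too. Her values therefore approximate IIa + f × IIb, where f is the fraction of IIb bound. Background subtraction and generic Fc block leave this error in place, while diluting IV.3 undercounts IIa.

The essential change is to mask FcγRIIb in every FcγRIIa measurement tube. The times below are starting points.

1. Keep freshly harvested, washed cells on ice in azide-containing buffer so that the antibodies do not change surface receptor numbers.
2. Add a validated Fc block, such as Human TruStain FcX. Compare staining with and without it, since some products and serum may compete with detection.
3. Add unlabeled anti-FcγRIIb clone 2B6 at 10 µg/mL for about 15 minutes. Choose the aglycosylated N297Q variant, whose Fc binds Fcγ receptors poorly.
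4. Without washing, add saturating IV.3-PE and the gating antibodies. Incubate for about 20 minutes and wash cold.
5. Stain capture beads with the same IV.3 concentration in each experiment, having confirmed saturation separately on beads and cells.
6. Fit log binding capacity against log fluorescence. Convert both the stained and fluorescence-minus-one signals to sites, then subtract the latter.

Laboratories have had mixed results with this cross-reactivity, so she should check it in fresh blood from her donors. Adding 2B6 should bring B-cell staining close to background and leave monocytes essentially unchanged. If B cells stay positive, she should titrate 2B6 upward. An extra, unblocked dendritic-cell tube will estimate the error avoided, but it cannot supply a correction for other cultures, whose IIb levels may differ.

She should report antibody-binding sites per cell, since bivalent binding can undercount receptors by up to twofold. If she later measures FcγRIIb itself, those tubes must omit the 2B6 block.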